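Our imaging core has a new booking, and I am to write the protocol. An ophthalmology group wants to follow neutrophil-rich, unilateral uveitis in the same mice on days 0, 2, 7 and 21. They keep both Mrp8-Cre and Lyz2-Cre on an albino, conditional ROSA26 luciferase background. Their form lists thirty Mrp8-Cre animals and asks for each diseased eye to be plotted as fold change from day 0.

Before thirty mice are committed, I need to know which line shows a diseased eye against an intact head. I expect that to be Lyz2-Cre. Mrp8-Cre is nominally the cleaner neutrophil label, but its exposed skin is bright even in health, and abundant ocular neutrophils may produce no dependable difference between sides.

That expectation rests on sparse evidence from one uveitis model. Since they own both lines, I will ask for a few induced and sham-injected mice from each, with optical coherence tomography to verify disease.

I also need to replace the fold change, which would count any rise in background as inflammation. My template will have three regions and this formula: contrast = (diseased eye flux − healthy eye flux) / scalp fur flux, all from the same session. We will use phenylephrine drops, shield the ears and nose, and average four three-minute exposures starting ten minutes after luciferin. Repeats can differ by up to about a fifth, so small shifts will not persuade me.

I will approve a line only if its contrast exceeds day 0 and sham values and tracks flow cytometry. If that is Lyz2-Cre, the plots will say "myeloid signal," with neutrophil proportions measured separately.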